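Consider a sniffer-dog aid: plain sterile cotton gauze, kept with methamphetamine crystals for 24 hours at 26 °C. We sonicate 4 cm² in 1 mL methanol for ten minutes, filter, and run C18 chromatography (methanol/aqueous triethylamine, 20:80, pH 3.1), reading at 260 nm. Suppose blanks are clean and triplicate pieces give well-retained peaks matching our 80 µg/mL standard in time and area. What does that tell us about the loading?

Methanol readily dissolves methamphetamine from cotton, and the C18 column separates it from polar material before we detect its aromatic ring at 260 nm. Since peak area is proportional to concentration, matching the standard at equal injection volume means that our extract contains about 80 µg/mL.

Could something from the gauze be contributing to that peak? It would have to dissolve in appreciable quantity, absorb at 260 nm and share the drug's retention time. Plain sterile gauze is scoured, bleached cellulose with little to extract. Its polar traces should emerge near the solvent front, while residual waxes absorb poorly and would stay on the column in 20% methanol. With a well-retained peak and clean blanks, we have no reason to suspect a meaningful contribution.

We therefore recovered about 80 µg of methamphetamine in each 1 mL extract. Dividing by 4 cm², we find that 24 hours of exposure gave an extractable loading of about 20 µg/cm², consistent across the three pieces.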